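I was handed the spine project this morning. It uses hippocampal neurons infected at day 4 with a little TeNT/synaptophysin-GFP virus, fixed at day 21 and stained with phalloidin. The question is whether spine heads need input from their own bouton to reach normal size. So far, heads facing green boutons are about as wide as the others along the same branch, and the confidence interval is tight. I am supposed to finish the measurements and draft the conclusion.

What tells me those other spines had input? Only the absence of green. But TeNT is catalytic, so an axon could make enough to cut its VAMP2 while staying invisible. No threshold would catch that. If half my controls were silent, I would see half the real effect, and measuring more spines would just make the wrong number more precise. For now, this null is inconclusive.

I need sister coverslips infected sparsely on the same day, some with TeNT and some with reporter alone. I will compare spines facing unmistakably green boutons across the two, using only postsynaptic cells free of GFP. Coverslip will be my unit and preparation my block. I should also confirm the block by FM loading, including before synapses form, and compare firing, since whole dishes can differ.

Evidence for invisible silencing is thin, so I will measure ours. I will pick bassoon puncta with the intact-VAMP2 channel hidden, then score VAMP2 loss in dark terminals (q) and green terminals (s) from TeNT dishes, and in toxin-free dishes (b). The silenced share of my old controls is about (q − b)/(s − b).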